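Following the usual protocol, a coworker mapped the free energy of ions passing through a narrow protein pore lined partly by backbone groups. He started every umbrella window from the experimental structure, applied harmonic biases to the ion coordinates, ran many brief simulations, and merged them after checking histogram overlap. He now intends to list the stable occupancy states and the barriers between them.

That list could be missing a state. Overlap shows that ion positions were covered, but says nothing about slow protein motions. When a residue coordinates ions through its backbone, its side-chain rotamer can govern binding from outside the pore. Brief windows then sample rotamers in arbitrary proportions, and the experimental rotamer need not suit every occupancy.

I recommend examining the torsions of all lining residues in each window, including residues that contribute backbone atoms alone. If they all interconvert many times per window, no added restraint is needed. If one switches seldom or tracks occupancy, two further calculations are required.

The first is a full ion map for each rotamer, with an identical torsional restraint across its windows and a separate WHAM solution. Each result is conditional on that rotamer, with an arbitrary offset. The second is a free-energy profile along the torsion at every fixed occupancy, repeated from each starting rotamer until the runs match.

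The two should show mutual stabilization of rotamer and occupancy. How widespread this coupling is remains uncertain, so his own trajectories must settle whether it applies.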